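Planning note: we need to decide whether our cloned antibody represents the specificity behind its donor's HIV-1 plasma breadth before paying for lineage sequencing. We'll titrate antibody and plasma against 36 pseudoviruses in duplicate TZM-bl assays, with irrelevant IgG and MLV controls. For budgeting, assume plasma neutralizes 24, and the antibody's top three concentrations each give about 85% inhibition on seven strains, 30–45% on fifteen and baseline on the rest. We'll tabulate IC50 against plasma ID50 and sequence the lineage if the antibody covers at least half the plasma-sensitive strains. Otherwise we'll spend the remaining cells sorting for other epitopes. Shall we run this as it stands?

By the proposed rule, the antibody reaches an IC50 on seven strains, short of the twelve required, so the lineage would be dropped. But fifteen more strains show similar partial inhibition at all three top concentrations. A merely weak antibody should still be climbing there. A flat 30 to 45% suggests that it saturates a susceptible fraction of the virions, and even the best seven level off at 85%.

A genetically uniform pseudovirus can vary in Env glycosylation and conformation, and antibodies sensitive to those features can leave a resistant fraction. Plasma contains many antibodies, potentially including relatives of this clone that tolerate the other forms. Comparing one clone's IC50 with plasma ID50 could therefore make a shared specificity look like a mismatch, simply because its plateau lies below 50%.

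Could the partial inhibition be background? That level is marginal in a single well, but consistency across duplicates and concentrations, with fourteen strains at baseline, argues against noise or general toxicity. The irrelevant IgG and MLV controls will test this further. If it is real, the antibody recognizes 22 strains, close to the plasma's 24, although the identities matter more than the totals.

I would run the assays but change the decision rule first, because I think it is likely to reject a relevant lineage. Count a strain as recognized when inhibition titrates to a reproducible plateau clearly above the controls, recording plateau height and the curve's own midpoint. Sequence if those strains include at least twelve of the plasma-sensitive ones and largely spare the plasma-resistant ones. I expect that test to pass, which would justify sequencing without yet proving that the lineage explains the plasma's breadth.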